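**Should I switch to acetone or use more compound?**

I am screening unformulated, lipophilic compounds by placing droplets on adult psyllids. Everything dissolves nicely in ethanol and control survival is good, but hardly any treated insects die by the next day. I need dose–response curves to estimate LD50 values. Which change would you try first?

Before either, add 0.01% Tween-80. Fully dissolved compounds can still fail by contact, and a trace of nonionic surfactant can reveal substantial activity, probably by helping them spread over and cross the waxy cuticle.

Mix one volume of 1% Tween-80 in ethanol with 99 volumes of ethanol. Use that for your compound stock, every dilution and the control. This level is not a proven optimum, so check matched doses with and without it, each against its own vehicle. Change solvent or increase the dose if neither works.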